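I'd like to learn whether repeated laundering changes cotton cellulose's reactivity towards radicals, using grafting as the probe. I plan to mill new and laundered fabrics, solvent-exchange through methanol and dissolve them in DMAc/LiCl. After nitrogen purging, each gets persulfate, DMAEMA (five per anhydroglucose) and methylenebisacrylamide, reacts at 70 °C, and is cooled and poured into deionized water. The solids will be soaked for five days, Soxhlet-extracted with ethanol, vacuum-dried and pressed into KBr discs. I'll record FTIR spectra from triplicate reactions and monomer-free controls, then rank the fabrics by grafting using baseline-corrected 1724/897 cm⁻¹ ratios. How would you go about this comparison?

The comparison depends on whether the ester absorbing at 1724 cm⁻¹ survives your washes only when it is bonded to cellulose. Residual DMAc and moisture in the KBr absorb mainly around 1620–1650 cm⁻¹, so they should interfere little after washing and drying. Laundering or persulfate could introduce carbonyls into the cotton itself, but your monomer-free controls cover that. The 897 cm⁻¹ band responds to crystallinity, although dissolving and regenerating both fabrics should largely equalize this. It also means you are probing chemical differences rather than fibre accessibility.

Methylenebisacrylamide is harder to dismiss. Persulfate starts chains in solution as well as on cellulose, and DMAEMA's tertiary amine encourages this by forming a redox pair with it. Water and ethanol would ordinarily remove that free polymer. With a crosslinker present, however, it can form an insoluble network threaded through the cellulose, which neither five days of soaking nor Soxhlet extraction will remove. Its ester band is essentially identical to that of a true graft.

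With five monomers per anhydroglucose, that network could dominate the signal. Both fabrics might look alike despite differing in reactivity, or look different because laundering shortened the chains and changed viscosity and entrapment. Monomer-free controls cannot reveal this, since they contain no poly(DMAEMA).

I am fairly confident that the present ratio risks ranking trapped polymer rather than radical reactivity, so I would make two changes. First, leave out the methylenebisacrylamide, so that ungrafted chains remain extractable. Second, run a blend control for each fabric: polymerize DMAEMA without cellulose, quench it thoroughly, mix it with the dissolved cotton and apply the same workup. Rank the fabrics only on ester signal clearly above that background.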